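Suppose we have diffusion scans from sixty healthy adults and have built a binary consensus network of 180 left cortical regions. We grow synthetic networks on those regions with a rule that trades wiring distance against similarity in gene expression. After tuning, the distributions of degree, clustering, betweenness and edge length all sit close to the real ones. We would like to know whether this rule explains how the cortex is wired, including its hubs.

Ask first what your score notices. Max(KS), the largest gap between those cumulative distributions, reacts most when short edges move, probably because they close the triangles behind clustering. Swap long edges for equally long ones and it complains less, although the hubs shift more. So our good fit mainly vouches for local wiring.

You can see this yourselves. Progressively replace each real edge, once, with an absent edge of similar length. Go shortest first, longest first and randomly, averaging about 30 runs. Plot all four KS components and the nodal degree correlation. The evidence for this asymmetry comes from one network, so you need your own curves.

Then, most importantly, measure long-range accuracy directly. Divide shared edges by empirical edges below 30 mm, between 30 and 90 mm, and above 90 mm. Give the fraction of generated edges that are false in each band, and rank-correlate model and real degrees. A well-scoring model can find most short edges while missing nine in ten long ones. If ours does that and misranks the regions, it has not explained the hubs.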